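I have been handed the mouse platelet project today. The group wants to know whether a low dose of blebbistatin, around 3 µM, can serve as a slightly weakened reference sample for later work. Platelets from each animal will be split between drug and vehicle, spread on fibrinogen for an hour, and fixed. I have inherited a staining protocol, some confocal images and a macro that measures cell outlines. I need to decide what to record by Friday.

Running the outline macro is the obvious start, but mildly inhibited platelets can keep their shape and adhesion length while their internal packing loosens. I need STED to measure background-subtracted phalloidin intensity per bundle width and median myosin IIA cluster intensity, expecting both to decrease. I also need vinculin STORM with DBSCAN, looking for larger clusters with fewer localisations per unit area. Each animal's pair must be stained and imaged together. I cannot assume this thinly tested pattern holds in these mice, so I will pilot it alongside micropost force measurements.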